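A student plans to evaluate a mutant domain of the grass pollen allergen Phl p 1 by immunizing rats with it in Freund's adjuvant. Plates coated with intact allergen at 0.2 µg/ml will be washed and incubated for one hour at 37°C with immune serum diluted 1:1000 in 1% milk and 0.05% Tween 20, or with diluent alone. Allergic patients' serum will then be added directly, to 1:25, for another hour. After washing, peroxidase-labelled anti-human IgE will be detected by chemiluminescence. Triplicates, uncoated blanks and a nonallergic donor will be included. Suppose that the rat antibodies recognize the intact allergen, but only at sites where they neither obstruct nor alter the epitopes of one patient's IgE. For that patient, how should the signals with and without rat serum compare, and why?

The two signals should be essentially equal, giving about 0% inhibition within the scatter of the triplicates. Both should exceed the uncoated and nonallergic controls.

The assay detects human IgE bound to the coated allergen. Rat antibodies will bind first, but they leave this patient's epitopes accessible and unchanged, so the same amount of IgE can bind alongside them.

Could rat serum lower the signal nonspecifically, given that the comparison wells receive only diluent? At 1:1000 it contributes roughly 0.07 mg/ml of protein, which is tiny beside the milk and the patient's own serum at 1:25, and milk and Tween already suppress nonspecific sticking. Antibodies raised against the mycobacteria in complete Freund's adjuvant have no particular reason to bind Phl p 1 or human IgE. Unbound rat protein is also washed away before the conjugate is added, so appreciable interference with detection is unlikely.

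Thus, the mutant can induce antibodies that recognize the intact allergen without blocking this patient's IgE.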